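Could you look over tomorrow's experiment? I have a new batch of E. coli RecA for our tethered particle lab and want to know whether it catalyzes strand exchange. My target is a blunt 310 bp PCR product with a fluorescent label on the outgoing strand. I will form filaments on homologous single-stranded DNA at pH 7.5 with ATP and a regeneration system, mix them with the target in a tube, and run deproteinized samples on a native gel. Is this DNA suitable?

Yes, use it as it is. Short blunt duplexes become a problem when they are anchored to a surface for force-free tethered particle recording. There they barely react at pH 7.5, and the remedy is to leave 35–40 complementary nucleotides unpaired at each end of the anchored strand. Your exchange happens in a tube, and blunt duplexes do react in bulk solution. Run the time course as planned, include lanes without RecA and with heterologous DNA, and plot the fraction of label in the displaced-strand band against time.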